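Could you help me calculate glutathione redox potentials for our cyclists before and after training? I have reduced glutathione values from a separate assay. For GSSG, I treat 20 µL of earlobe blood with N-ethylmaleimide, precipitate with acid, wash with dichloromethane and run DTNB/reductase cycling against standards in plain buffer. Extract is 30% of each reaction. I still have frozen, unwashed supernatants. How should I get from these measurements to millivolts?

Remeasure GSSG before applying the Nernst equation. Dichloromethane washing roughly halves the reductase rate, so against your buffer standards GSSG reads about twofold low, making potentials about 9 mV too negative. Matched standards would remove that bias but leave the signal weak, and chloroform or ethyl acetate would suppress it further.

Extract your spare supernatants three times with five volumes of 1-octanol, shaking for two minutes, spinning and discarding the upper layer each time. This keeps about 95% of the rate without evaporation. Neutralize, assay against identically processed standards, and calculate potentials from those concentrations.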